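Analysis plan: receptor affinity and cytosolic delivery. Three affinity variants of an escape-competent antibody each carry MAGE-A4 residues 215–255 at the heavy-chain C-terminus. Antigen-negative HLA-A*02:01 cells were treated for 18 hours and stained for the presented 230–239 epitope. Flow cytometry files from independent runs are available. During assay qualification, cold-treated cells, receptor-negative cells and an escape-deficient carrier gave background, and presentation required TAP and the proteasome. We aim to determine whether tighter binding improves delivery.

We will interpret peptide–HLA staining as a relative measure of cytosolic delivery. That interpretation would be unsafe for a fusion terminating at the epitope's last residue, which can bind surface HLA without uptake. Our insert continues for 16 native residues beyond position 239, so it must be cleaved before presentation. The qualification controls are consistent with this. We will use the existing constructs and data, with no correction for surface loading.

1. We will gate live single cells identically across samples and extract median fluorescence intensity.
2. Within each run, we will subtract the value for the escape-deficient carrier at the matching concentration.
3. We will average technical replicates and treat each independent run as the unit of analysis.
4. We will compare variants at equal concentrations, with run as a blocking factor, and report pairwise differences with Tukey-adjusted 95% confidence intervals.

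If staining rises with affinity, we will conclude that tighter binding improves delivery over the range examined in these cultured cells. We will not convert fluorescence into absolute cytosolic concentrations.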